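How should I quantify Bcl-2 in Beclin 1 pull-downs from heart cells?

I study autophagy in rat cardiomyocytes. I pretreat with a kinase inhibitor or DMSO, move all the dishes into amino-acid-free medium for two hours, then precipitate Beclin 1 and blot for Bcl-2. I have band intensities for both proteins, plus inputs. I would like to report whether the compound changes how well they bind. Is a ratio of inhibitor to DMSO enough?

You also need fed cells, with and without inhibitor. Starvation commonly releases Bcl-2 from Beclin 1. If your compound prevents that step, your ratio will exceed 1 even though the drug does nothing to binding in fed cells. Starved samples alone cannot tell that apart from a general increase in binding.

Calmodulin and KSR1 illustrate the logic. EGF rapidly parts them, while the antagonist CGS9343B keeps them together at about their resting level. That example rests on one drug in overexpressing cells, so work out your own case as follows.

1. Find a buffer that recovers the complex from fed cells. Detergent choice matters for Bcl-2 family interactions, and a buffer that breaks the complex hides any protection.
2. Run starvation alone, perhaps for 0, 30, 60, 120 and 240 minutes. Do this before using more compound, since it tells you whether there is any release to block. Pick a point where the change levels off.
3. Collect fed DMSO, starved DMSO, fed inhibitor and starved inhibitor samples from at least three independent cell preparations.
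4. Take Bcl-2 over precipitated Beclin 1 and normalize to fed DMSO. Work out starved minus fed for each treatment. Complete dissociation is about −1, and fully prevented dissociation is about 0. If the fed values agree and the drop shrinks with inhibitor, report reduced release. If the fed values differ, report that basal effect too.
5. Check cell survival, input levels and another partner, such as VPS34. Make sure the cells still sense starvation, for instance through loss of S6 kinase phosphorylation, because an upstream effect could preserve the complex.
6. Measure function where it happens, by imaging autophagosome formation with a flux control. More complex may go with less autophagy.

Don't dismiss a stronger band on the grounds that everything re-equilibrates after lysis. Such differences can last through a long incubation. Do confirm it with an unrelated inhibitor, and avoid claiming that the compound stabilizes the pair directly.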